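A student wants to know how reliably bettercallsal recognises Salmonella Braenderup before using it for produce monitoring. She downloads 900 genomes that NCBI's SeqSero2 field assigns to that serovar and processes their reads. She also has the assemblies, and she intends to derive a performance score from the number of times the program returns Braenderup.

Repeat the SeqSero2 typing locally first. A call depends on genome, input type, version and settings, so sharing a program does not guarantee sharing an answer. If a fraction d of labels changes, a tool perfectly matching local calls scores only 1 − d against NCBI. Thus d can dominate apparent error, and both scores are needed.

Antigens define serovars, whereas a cgMLST label follows the nearest core genome and may call an antigenically different neighbour Braenderup. Therefore, rename conflicting groups only when antigen-gene trees and genome clustering back the local result.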